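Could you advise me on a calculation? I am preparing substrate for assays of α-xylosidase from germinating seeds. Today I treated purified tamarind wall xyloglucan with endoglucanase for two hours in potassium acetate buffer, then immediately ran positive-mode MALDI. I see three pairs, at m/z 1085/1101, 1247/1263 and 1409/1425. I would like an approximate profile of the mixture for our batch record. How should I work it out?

The usual approach sums each pair as sodium and potassium adducts, which can conceal an oxidized sugar because oxygen also adds about 16 Da. That is a real concern for free oligosaccharides extracted from germinating xylosidase-deficient seeds. Yours were freshly released from purified polymer in potassium buffer, so go ahead with the adduct reading. Assign the pairs to Hex₄Pent₃, Hex₅Pent₃ and Hex₆Pent₃, respectively. Add the two areas within each pair, divide by the total of all six, and record the results as relative signals.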